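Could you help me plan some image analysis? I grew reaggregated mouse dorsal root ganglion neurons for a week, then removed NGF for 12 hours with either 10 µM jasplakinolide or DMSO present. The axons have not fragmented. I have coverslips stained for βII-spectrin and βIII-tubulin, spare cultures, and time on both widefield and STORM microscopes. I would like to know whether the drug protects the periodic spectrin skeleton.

Give each axon two scores, one for spectrin coverage and one for order. Withdrawal disorders spectrin without reducing coverage. Your drug dose preserves order in most regions but empties some stretches, so scoring only visible spectrin exaggerates protection.

Use your spare cultures to run drug and DMSO with and without NGF, matching exposure times. The gaps are known from just one system and dose, so let the drug-only group show their extent.

Choose unbundled axons by tubulin alone, under 700 nm wide, from about 3 mm beyond the cell bodies to 40 µm before the tip. Limited evidence suggests that even healthy proximal axons look poorly periodic, so check this zone in controls.

In registered widefield images, divide spectrin-positive tubulin centerline length by total centerline length, using one background-based threshold. Verify continuous, focused tubulin across gaps.

For STORM, bin localizations at 10 nm, autocorrelate adjacent 1,900 nm segments, and average per axon. Subtract the trough near 95 nm from the peak near 190 nm. Report this amplitude, with and without empty segments, beside coverage.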